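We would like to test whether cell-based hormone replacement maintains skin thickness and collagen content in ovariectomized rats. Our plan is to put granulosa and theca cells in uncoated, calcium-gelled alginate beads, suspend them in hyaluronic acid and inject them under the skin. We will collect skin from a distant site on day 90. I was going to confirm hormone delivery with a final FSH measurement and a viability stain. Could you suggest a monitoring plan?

Your beads are calcium-gelled, but they are uncoated and go under the skin in hyaluronic acid. That arrangement can keep estradiol fluctuating near ovary-intact levels through week 12, so I would not reformulate in advance.

I would verify it, however, because calcium gels have not behaved alike in all labs. In some poly-L-ornithine-coated capsules in the rat omentum, estradiol wanes from about day 40–60 while FSH remains suppressed and most cells stay alive. Your two checks would miss a similar change, leaving a weak skin response hard to interpret.

Draw blood weekly through day 90 for estradiol and progesterone. Include intact rats and rats given empty beads in the same carrier, and examine recovered beads for mineral. Judge trends across several weeks, since one low sample means little.

If estradiol alone trends down, compare matched strontium-gelled beads, whether or not you find deposits. Strontium prevents the decline in the coated omental design, whereas in yours it would be something to test. If progesterone also changes, or neither ion sustains estradiol, examine survival, oxygenation and luteinization.

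Start with your calcium beads, add the weekly assays, and keep the recipe if estradiol holds.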